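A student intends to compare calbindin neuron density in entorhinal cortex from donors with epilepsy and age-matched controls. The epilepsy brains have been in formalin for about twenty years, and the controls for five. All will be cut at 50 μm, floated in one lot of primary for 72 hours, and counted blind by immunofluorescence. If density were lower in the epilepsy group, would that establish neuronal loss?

The groups differ in a way that could affect how readily a probe enters them. Since only accessible targets give signal, the less permeable sample tends to look poorer, even when it holds as much or more. In cultured T cells, surface staining for the receptor TIM-3 falls with time while the total rises, because older cells keep much of it behind a membrane that excludes the antibody.

In archived brain, one incubation can miss deep calbindin cells, possibly because antibody is depleted or slowed by cross-linked tissue. Whether twenty years obstructs more than five needs checking, but if so, storage would masquerade as disease. The lower count alone would not establish loss.

Such labeling can often be rescued by additional rounds of fresh primary, without retrieval or clearing. The student should suppress autofluorescence with 18–24 hours of ultraviolet exposure, then compare one, two and three 72-hour rounds at 1:200 and 4 °C on adjacent sections from both groups. Two rounds is the starting choice for 50 μm. Counting should wait until plots of signal against depth show no central trough in either group.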